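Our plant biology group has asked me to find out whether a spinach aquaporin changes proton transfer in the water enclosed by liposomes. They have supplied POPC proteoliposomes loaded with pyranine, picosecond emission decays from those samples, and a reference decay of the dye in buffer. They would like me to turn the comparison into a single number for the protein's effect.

Their reference won't isolate the protein. Lipid enclosure by itself may bring pyranine from around 9 down to around 5 ns⁻¹, apparently through contact with the bilayer. That estimate is tentative, so I need my own baseline of matching liposomes without aquaporin. I will gel-filter both preparations immediately beforehand, because escaped dye makes decays look bulk-like, then compare their initial rates, fitted from a guess of 5 ns⁻¹. Equal rates would leave surface effects open. To address those, I would request a lipid-anchored dye.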